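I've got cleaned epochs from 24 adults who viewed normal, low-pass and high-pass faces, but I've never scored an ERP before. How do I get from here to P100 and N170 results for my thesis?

Average each person's epochs by condition in ERPLAB or MNE, using an average reference and a 200 ms prestimulus baseline.

Plan on PO7/PO8 for P100, because high-pass faces can turn it negative at O1, O2 and Oz, which a combined average hides. This varies between setups, so plot each condition and use only sites with a positive peak in all three. Choose one window per component covering every condition's peak, ignoring effect size to avoid bias. Start with 60 to 140 ms for P100, extending it if needed, and 140 to 200 ms at P7/P8 and PO7/PO8 for N170.

Export mean amplitude and local peak latency (positive for P100, negative for N170), checking every pick by eye. If peaks are ambiguous, use 50% area latency.

For each measure, run a repeated-measures ANOVA of filter by hemisphere, with Greenhouse-Geisser correction and Holm-corrected comparisons. Report effect sizes, trial counts, waveforms and scalp maps. If P100 differs between conditions, also check P100-to-N170 peak-to-peak amplitude, because the difference can carry over.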